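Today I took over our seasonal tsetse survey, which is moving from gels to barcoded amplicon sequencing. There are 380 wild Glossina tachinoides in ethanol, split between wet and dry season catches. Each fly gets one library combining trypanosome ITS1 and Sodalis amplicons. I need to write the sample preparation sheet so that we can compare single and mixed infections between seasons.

The sequencer will read whatever the PCR amplifies, including parasites that were only passing through. An abdomen reportedly retains their DNA for up to eight days, enough to span two or three meals. A whole fly could therefore look multiply infected just from biting different animals, and read counts would not reliably tell me otherwise. Heads reportedly clear within 24 hours.

So my sheet will specify the head with proboscis, cut with a new blade each time, then frozen, crushed and column-purified into about 60 µL. Bodies go into separate tubes.

Both amplifications can use that eluate, because heads yield Sodalis, T. vivax, T. congolense and T. brucei. I might have doubted the last from its life cycle, but it turns up there much more often than gland dissections imply.

The clearance figures are preliminary and come from ordinary ITS1 PCR, so deep sequencing may see residue for longer. I will include blanks and some matching abdomens, and label the results as head detections, which omit infections restricted to the midgut.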